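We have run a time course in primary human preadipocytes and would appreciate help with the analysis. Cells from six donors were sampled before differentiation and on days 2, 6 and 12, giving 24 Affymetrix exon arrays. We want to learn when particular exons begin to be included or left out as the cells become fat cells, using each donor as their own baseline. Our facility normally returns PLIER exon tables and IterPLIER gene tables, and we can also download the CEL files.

Download the CEL files, because the facility's tables are poorly matched for this question. At each time you will estimate a splicing index, SI = ΔE − ΔG, from the log2 exon and gene changes since baseline. IterPLIER tends to give bigger gene changes than PLIER gives for the exons. As a gene climbs, its exons will seem progressively skipped, and as it declines they will seem progressively included. Using donors as their own controls cannot remove this, because the distortion repeats in every donor.

1. Process all 24 arrays together with RMA at both levels, which is the decision that matters most. Use `apt-probeset-summarize -a rma` with `-s` and the core probeset list, then repeat with `-m` and the core meta-probeset list. Both results are log2, so apply nothing further.
2. Include `-a dabg` and the antigenomic background file in the exon run. Treat an exon as present on a given day if at least three donors have p < 0.05.
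3. For each comparison with baseline, select uniquely hybridizing exons present on either day. Their genes must have at least half their exons present on both days. Consider excluding the dimmer half of genes too.
4. Take exon minus gene signal on each array. Compare each day with baseline in a paired test, correcting for multiple testing.
5. For each day, plot SI against ΔG and confirm that the correlation is around zero. Tabulate skipping and inclusion separately in rising and falling genes. Anything from 30:70 to 70:30 is unremarkable, whereas roughly 90:10 with the direction reversing between the two sets suggests a processing artifact.

This protects your timing results from a systematic bias, but there is no good evidence that RMA identifies single events more accurately. Run RT-PCR across the time course for the exons you intend to report.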